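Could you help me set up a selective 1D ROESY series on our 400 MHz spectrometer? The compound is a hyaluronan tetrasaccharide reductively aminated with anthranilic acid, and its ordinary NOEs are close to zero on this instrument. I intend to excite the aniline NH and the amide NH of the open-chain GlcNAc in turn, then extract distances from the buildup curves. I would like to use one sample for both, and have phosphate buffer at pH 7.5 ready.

An NH yields distances only if it stays on the molecule long enough to transfer magnetization, in ROESY just as in NOESY. Exchange at rate k drains that magnetization and adds about k/π hertz to the line. At pH 7.5, your aniline NH is probably still exchanging through protonation, whereas the linker amide withstands more base than generic rates predict.

Plan around pH 9.4, with a buffer suited to that range. The figure comes from a single compound and may move with buffer and temperature, so check it first. Using 95% H2O and 5% D2O at your ROESY temperature, take ordinary proton spectra from pH 6 to about 10, closely spaced beyond 8.5. Keep going past 9 even if you expect to lose the amide. Run both buildups wherever the poorer of the two signals is strongest, and cool the sample if it remains marginal.

Finally, assign proton and carbon shifts at that pH and at 6. Agreement supports using your distances across the range. Substantial changes mean they may apply only in alkali.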